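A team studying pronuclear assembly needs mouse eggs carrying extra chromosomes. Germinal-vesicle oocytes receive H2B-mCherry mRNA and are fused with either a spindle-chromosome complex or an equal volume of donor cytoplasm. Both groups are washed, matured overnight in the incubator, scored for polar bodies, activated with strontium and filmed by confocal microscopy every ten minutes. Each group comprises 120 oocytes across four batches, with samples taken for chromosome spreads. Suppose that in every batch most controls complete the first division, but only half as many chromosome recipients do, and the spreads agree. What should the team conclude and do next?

A halving repeated across four batches of this size is unlikely to be chance. The cytoplasm controls share the fusion, added volume, reporter and culture, so those alone do not explain it. Confocal damage cannot be responsible because filming begins after polar bodies are scored. The spreads also argue against a normal division whose polar body was simply missed.

The supported conclusion is that the transferred complex impairs completion of meiosis I. Extra chromosomes may keep the spindle checkpoint active, but that remains uncertain, since the complex also brings spindle material and associated cell-cycle regulators into a prophase cell. Separating those causes would be a different project from studying pronuclear assembly.

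For that purpose, the extra chromosomes need only be present when the egg is activated. The current protocol makes them pass through the first division as well, although nothing in the stated aim requires it. Doubling the input would restore egg numbers, but the recipients that mature may be those that expelled the added chromosomes or were unusually tolerant of them. Their pronuclei could then differ from controls through selection. Overriding the checkpoint would risk adding segregation errors to the comparison.

The team should move the fusion to after maturation. Reporter-injected oocytes should mature overnight, and those with a first polar body should then receive either a metaphase II complex or matched cytoplasm, followed by brief recovery and strontium activation. Because fusion can itself trigger activation, the first batch should be imaged just before strontium to confirm that the eggs remain arrested and contain both chromosome sets.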